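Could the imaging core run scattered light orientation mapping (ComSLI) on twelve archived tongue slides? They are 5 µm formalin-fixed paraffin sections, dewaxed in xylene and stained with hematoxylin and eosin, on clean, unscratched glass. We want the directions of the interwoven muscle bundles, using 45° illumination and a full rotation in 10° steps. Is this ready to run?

Old slides raise fears of artifacts from dust and scratches, but your glass has neither. The other question is whether processing has removed something that supplied contrast, since scattering depends on refractive index differences between a structure and its surroundings. That matters when the remaining signal is too weak to read. Brain gray matter, for instance, loses its orientations on dewaxing, probably because paraffin makes its fibers stand out, and staining only partly restores them.

Your target is muscle, where preparation stage matters much less and archived stained slides are usable as they are. Send all twelve. We will scan them at your settings, apply the usual diffuser correction, and report the bundle directions and crossings.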